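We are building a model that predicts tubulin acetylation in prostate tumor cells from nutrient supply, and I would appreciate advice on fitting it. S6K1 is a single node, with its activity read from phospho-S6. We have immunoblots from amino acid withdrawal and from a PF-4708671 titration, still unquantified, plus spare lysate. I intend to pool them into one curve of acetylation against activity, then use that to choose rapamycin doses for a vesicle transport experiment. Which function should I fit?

Split the S6K1 node before fitting anything. Your datasets will probably slope in opposite directions: as phospho-S6 declines, acetylation should increase with withdrawal and decrease with PF-4708671. Pooling could cancel two real effects.

The likely reason is that withdrawal dephosphorylates Thr389, whereas the inhibitor causes phosphate to accumulate there. Acetylation may depend on dephosphorylated, cytoplasmic S6K1, which phospho-S6 does not measure.

1. Probe the spare lysate for phospho-Thr389 and total S6K1, and obtain total S6 and α-tubulin if they are missing.
2. Compute (modified/total in the sample) ÷ (modified/total in its control) for S6, S6K1 and tubulin.
3. Fit each treatment separately, keeping catalysis and Thr389 phosphorylation as distinct variables. Estimate the slopes from your data, as there is no accepted value to borrow.
4. Choose rapamycin doses from a rapamycin titration with the same readouts. It lowers Thr389 phosphorylation, so the PF-4708671 curve will not transfer.

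Mark the link from Thr389 to acetylation as provisional, because the evidence is slim. Fractionation and rescue with kinase-dead, non-phosphorylatable and phosphomimetic S6K1 would test it.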